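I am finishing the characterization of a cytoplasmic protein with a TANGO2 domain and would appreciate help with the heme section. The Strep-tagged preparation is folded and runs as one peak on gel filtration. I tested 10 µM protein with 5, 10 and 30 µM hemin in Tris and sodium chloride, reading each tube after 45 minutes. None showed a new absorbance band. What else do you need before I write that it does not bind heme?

What stands out is that every tube received ferric heme, no reductant and only 45 minutes. All three concentrations share one blind spot. In this family, the Soret band can take more than four hours to emerge, and dithiothreitol (DTT) can both hasten and strengthen it. How widely that holds is uncertain, but one day will test it for your protein.

Make two mixtures containing 10 µM protein and 10 µM fresh hemin, and give one 5 mM fresh DTT. Pair each with controls containing only protein or only hemin. Age them together so that DTT's own effects on heme are not mistaken for binding. Keep everything at 20 °C, protected from light, and scan across 300–600 nm at zero, 30 minutes and each hour up to six.

Remove both buffer-corrected control spectra from each mixture's spectrum. If a band develops around 412 nm, repeat your titration at its plateau time in the better condition, then confirm independently. If none develops, try dithionite anaerobically before reporting a negative, and state the conditions tested.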